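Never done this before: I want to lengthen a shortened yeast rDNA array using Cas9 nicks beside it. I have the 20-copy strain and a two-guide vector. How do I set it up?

I would use inducible Cas9 D10A with guides in unique DNA just outside the array, testing each flank alone and both together. Treat it as a pilot, since rDNA has its own copy number control.

1. Check FOB1 status. Stable 20-copy strains are usually fob1 deletions, and should stay that way if you want growth attributable to nicking.
2. Choose two or three guides per side, within about 1 kb of the junctions, covering both strands. Check them against your strain's sequence, avoiding rDNA fragments and the ASP3 repeats on the right.
3. Transform the single guides on glucose, including a no-guide control, and freeze starting stocks.
4. For a GAL promoter, pregrow three transformants each in selective 2% raffinose, then add 2% galactose. Grow at 30 °C, diluting about 1:100 every day or two for 30 to 50 generations.
5. Follow copy number by qPCR against a single-copy gene.
6. Repeat with the fastest guide paired with a moderate or weak one on the other flank. Two strong nicks can hinder each other, while even a nearly inactive guide can boost a strong partner. This may differ at rDNA, so keep whichever pair or single guide adds most copies per generation.
7. Plate on glucose, cure the plasmid and confirm clones by pulsed-field electrophoresis, because qPCR also counts extrachromosomal circles. Each repeat adds 9.1 kb.

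Short rDNA strains are sensitive to DNA damage, so use one guide or shorter induction if growth suffers. If you only need a longer array, or nicking fails, restoring FOB1 on a plasmid and passaging for 100 or more generations is the established route.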